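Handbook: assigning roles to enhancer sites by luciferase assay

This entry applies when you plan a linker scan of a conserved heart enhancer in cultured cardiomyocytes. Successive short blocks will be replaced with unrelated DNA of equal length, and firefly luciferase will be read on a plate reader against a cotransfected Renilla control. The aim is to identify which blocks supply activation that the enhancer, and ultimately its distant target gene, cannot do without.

A hurried report would label every dark block a required activator site. Yet replacing a few bases can silence an enhancer that tolerates losing the entire region. That happens in a mouse limb enhancer, so check for it in the heart enhancer too.

1. Make two or three different replacements per candidate, preserving length. This guards against a peculiarity of one linker. If none matters, search for redundant or other sites.

2. Remove the block and its surroundings, preferably with two nested truncations. This is the most important comparison, because additional linkers never test whether the region can be spared. Endpoints just 40 bp apart can differ in activity, and internal deletions also change spacing.

3. Transfect these beside the intact enhancer in the same cell batch. Tolerance of a cut may not transfer between species or assays.

4. Compare normalized signals. Loss with both replacement and removal supports activating input, although removal takes other sites too. Loss with replacement alone calls for the next two steps.

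5. Invert about 50 to 80 bp around the block, with and without a replacement, then repeat with other breakpoints. Recovery, alongside an active unmutated inversion, shows that arrangement matters. Why would a small change do more harm than a large loss? Our best guess is that the altered patch interferes with the rest of the enhancer.

6. Mutate flanking sites singly and with the original replacement, especially when inversion fails to rescue. Could an activator be holding off an adjacent repressor, with deletion removing both sites? That is our second choice, and higher or restored luminescence would point toward it.

7. Edit the chromosomal enhancer before declaring the region unnecessary for the gene. An enhancer that works beside a promoter can still fail at a distance.

Leave any block with conflicting replacement and deletion results unassigned until steps 5 and 6 are complete.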